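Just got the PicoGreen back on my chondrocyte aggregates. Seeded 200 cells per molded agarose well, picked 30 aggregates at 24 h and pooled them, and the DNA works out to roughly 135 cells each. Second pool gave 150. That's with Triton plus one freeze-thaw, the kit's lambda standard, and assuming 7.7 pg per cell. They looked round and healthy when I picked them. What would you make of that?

You're at 68 to 75% of nominal, and the aggregates may really be that small, since 200 seeded is only an upper bound on what joined. I'd check for stranded cells first, though the assay could also be reading low.

- Demolding can roughen agarose walls enough to trap cells for days, while the rest form a round, healthy aggregate. Before picking, focus from rim to bottom in several wells and subtract stragglers from the number delivered. Remix often while seeding and count a few test dispenses.
- Triton with one freeze-thaw may leave aggregates partly intact and DNA bound to protein, reducing the signal. Digest the next pools in papain (125 µg/mL with cysteine and EDTA, 60 °C overnight), then dilute in TE and match the buffer in your standards.
- The 7.7 pg figure is conventional for chondrocytes, but may not match what your lysis yields against lambda. Counted aliquots of your own cells make a better calibration.

To separate these, freeze triplicate 6,000-cell aliquots of your next seeding suspension for each lysis method, and run them beside pools of 30 aggregates. If papain raises the aggregate yield, extraction was the problem. If digested suspension also reads about 70%, suspect the count or conversion. If only the aggregates stay low, cells are being left behind or lost in picking, so confirm that all 30 reach the tube.

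I'd only raise seeding, to about 280, if the shortfall is real and consistent and you need a true 200. Report seeded and measured numbers separately.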